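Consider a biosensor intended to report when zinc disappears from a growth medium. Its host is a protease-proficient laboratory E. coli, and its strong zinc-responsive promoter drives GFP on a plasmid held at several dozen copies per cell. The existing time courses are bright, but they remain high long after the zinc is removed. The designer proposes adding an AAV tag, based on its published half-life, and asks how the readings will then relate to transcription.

Use AAV as proposed. To see why, let protein be made at rate s, mature with rate constant m, and disappear with rate constant d, which combines degradation and dilution. Immature protein U and fluorescent protein F then obey

dU/dt = s − (m + d)U

dF/dt = mU − dF.

At steady state, F = sm/[d(m + d)]. Once synthesis stops and the immature pool empties, F halves every ln(2)/d. Faster reporting therefore costs brightness twice, by removing protein both before and after maturation.

With one chromosomal copy, s is small, and AAV can push F below background. That would call for starting with ASV, particularly on the tag-sensitive mNeonGreen. Here, dozens of copies make s large, and published half-lives largely describe plasmid GFP, so the conventional choice stands.

Reported tag performance is inconsistent, so verify the rate. Treat drug-sensitive tagged and untagged cultures with chloramphenicol and spectinomycin, and read every ten minutes for three hours. The ratio of their background-subtracted, density-normalized signals halves in approximately one degradation half-life.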